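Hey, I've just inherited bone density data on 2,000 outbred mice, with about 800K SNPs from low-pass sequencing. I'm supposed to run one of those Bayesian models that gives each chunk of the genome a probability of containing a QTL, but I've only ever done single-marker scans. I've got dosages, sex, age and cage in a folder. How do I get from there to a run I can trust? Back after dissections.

I'd use BayesCπ in JWAS, which fits all SNPs together and reports window probabilities. First run your usual mixed-model scan and estimate REML heritability, so you have something to check it against.

Match files by mouse ID, check for duplicates and sex mismatches, and plot the phenotype. Keep autosomal SNPs with minor allele frequency above 1% and imputation INFO above about 0.8, then prune near-duplicates at r² above 0.95. Keep the dosages unrounded. Fit sex and age as fixed effects and cage as random, and ask the previous owner about scanner batches. Add body weight only if you want effects independent of size.

Time a 1,000-iteration trial, then run three chains of 50,000 with different seeds, discarding 10,000. Start π, the proportion of null SNPs, at 0.999 and let it be estimated, taking starting variances from REML. Save marker effects every 20 to 50 iterations, because the window calculation needs those samples.

Summarise 1 Mb windows by the probability that each exceeds a preset share of genetic variance, say 0.1%, treating 0.9 or above as strong evidence. Inspect neighbours together, since one QTL can straddle a boundary.

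Trust the run when chains agree, variance traces are stable, heritability is near REML and the strongest scan peaks reappear. If chains disagree, run longer, prune harder or fix π.

If you instead use a model that selects whole windows, dense SNPs can fit noise and pull nearly every window in, even when chains agree. Estimate the proportion included on about 50,000 evenly spaced SNPs with one common effect variance, then fix it for the full run. With 2,000 mice it may stay inflated, so check recovery on a simulated trait.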